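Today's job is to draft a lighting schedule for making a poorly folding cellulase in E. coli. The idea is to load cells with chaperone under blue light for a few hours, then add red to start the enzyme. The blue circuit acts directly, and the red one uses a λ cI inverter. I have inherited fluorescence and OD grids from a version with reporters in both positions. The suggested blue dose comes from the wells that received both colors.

I should list the regulators in each phase before copying that dose. During preloading there is no red, so the enzyme is off and cI is high. Once red comes on, cI should decline. The suggested dose therefore comes from low-cI cells, and I would be applying it to high-cI cells.

I might have assumed that preloading would be especially efficient with no enzyme competing for ribosomes. However, a cI inverter can suppress a neighboring circuit that has no designed cI site, so I could get less chaperone than planned.

From the grid, I will divide the blue reporter's background-corrected fluorescence per OD with red by its value without red, holding blue constant. A ratio above one suggests suppression, below one suggests burden, and near one leaves cancellation possible. I will choose the preloading dose from the zero-red wells.

I also want the same measurement without the inverter. If red stops mattering, the inverter is implicated, although that version responds in reverse and may express severalfold less. Support comes from just one strain, and cellulase burden could dominate later, so I will measure chaperone in both phases.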